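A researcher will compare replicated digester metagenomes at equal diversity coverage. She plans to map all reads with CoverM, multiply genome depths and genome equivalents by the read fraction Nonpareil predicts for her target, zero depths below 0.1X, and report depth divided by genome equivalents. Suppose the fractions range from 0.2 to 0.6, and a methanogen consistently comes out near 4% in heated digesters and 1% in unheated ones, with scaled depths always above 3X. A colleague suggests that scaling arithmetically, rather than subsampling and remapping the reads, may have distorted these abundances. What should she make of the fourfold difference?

If the fourfold difference were wrong, could the scaling be responsible? She multiplies depth and genome equivalents by the same fraction, so it cancels in their ratio. Real subsampling would give essentially the same ratio with more noise, because reads map independently. The methods can diverge near a detection limit, where subsampling loses breadth or pushes a genome below the cutoff. Her scaled depths exceed that cutoff more than thirtyfold, so this methanogen is unaffected.

The step that consistent replicates cannot check is read assignment. A divergent strain in the unheated digesters could map poorly, or a relative in the heated ones could donate reads. To explain the whole effect, though, about three quarters of the reads would have to be lost in one group or misassigned in the other. Nothing here suggests that, it should be conspicuous in mapping identity and coverage breadth, and subsampling would not cure it.

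She should accept that the methanogen is about four times as abundant, as a share of genome equivalents, in the heated digesters. That describes relative abundance rather than cells per millilitre, and she does not need to subsample and remap to support it.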